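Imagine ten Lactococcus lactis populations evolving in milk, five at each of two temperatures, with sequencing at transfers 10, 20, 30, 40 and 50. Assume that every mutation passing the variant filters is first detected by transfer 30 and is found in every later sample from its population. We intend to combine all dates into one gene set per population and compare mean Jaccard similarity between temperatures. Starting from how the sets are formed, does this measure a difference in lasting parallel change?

A pooled gene set consists of persistently mutated genes plus genes supported only by mutations detected once. When those extra genes are unshared, they enlarge the union alone, giving J = I/(U + t), where I and U are the persistent intersection and union and t counts the extras. That is when pooling dilutes similarity.

Here, every mutation appears at transfers 30, 40 and 50, so t = 0 and J = I/U exactly. Filtering for persistence would remove nothing. Use the pooled sets as planned, and test the temperature gap by permuting labels among whole populations.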